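Evidence that something has been made overstates success whenever working demands more than existing. I met this twice in today's reading.

Bacteria missing the partition gene parB can be given a replacement beside the broken copy, and then show an apparently normal amount of its protein. For reasons unknown, they still swim poorly and produce cells without chromosomes.

Likewise, a helical protein carrying a grafted binding motif can be soluble, folded and resistant to heat, yet barely bind. Its helices may hold the motif in the wrong position, which a melting curve would never reveal.

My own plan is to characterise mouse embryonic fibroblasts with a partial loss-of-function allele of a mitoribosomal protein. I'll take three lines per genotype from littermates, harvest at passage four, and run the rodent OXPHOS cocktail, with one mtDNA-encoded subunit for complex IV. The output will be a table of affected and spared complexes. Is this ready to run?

Not quite, because each "spared" would rest on one protein being there. My complex IV band is the equivalent of the restored bacterial protein or the folded helices, and nothing in the plan corresponds to swimming or binding. Any error would probably make the mutant look too healthy.

In human fibroblasts with mitoribosomal defects, mtDNA-encoded MT-CO2 can look normal despite deficient complex IV, leaving low NDUFB8 to suggest an isolated complex I problem. That rests on few patients, so for mouse cells, or for a cocktail using MT-CO1, it is only a suspicion.

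To settle it, I'll assay complex IV activity in every line and add a separate blot for nuclear-encoded COX4, normalised to total protein. Until activity and several subunits prove normal, a normal cocktail band goes into the table as "undetermined".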